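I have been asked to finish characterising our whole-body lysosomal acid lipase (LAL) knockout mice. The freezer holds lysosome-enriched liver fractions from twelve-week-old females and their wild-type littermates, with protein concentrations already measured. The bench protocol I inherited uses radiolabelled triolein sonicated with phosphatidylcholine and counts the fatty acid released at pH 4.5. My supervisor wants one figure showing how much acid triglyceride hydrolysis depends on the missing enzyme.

If I follow that protocol, my two bars could be the same height. LAL needs negatively charged phospholipids to work fully, while other acid lipases in liver manage without them. Phosphatidylcholine (PC) has no net charge, so on its own it favours those other enzymes.

I will therefore add phosphatidylinositol (PI) and bis(monoacylglycero)phosphate (BMP). My substrate will be 300 µM triolein, 45 µM PC/PI at 3:1 molar and 17 µM BMP, dried, sonicated in 100 mM sodium acetate at pH 4.5, and supplemented with 5% fatty-acid-free albumin. An equal volume of sample containing 50 µg protein goes in for an hour at 37 °C.

Evidence for a completely hidden deficiency is thin, so I will first run this mixture beside the old one on the same fractions. The genotype gap should widen. Each fraction also gets vehicle or 20 µM Lalistat 2, a LAL inhibitor that should barely touch the knockouts. My figure will show vehicle minus Lalistat as LAL activity, with the resistant remainder plotted separately in absolute units.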